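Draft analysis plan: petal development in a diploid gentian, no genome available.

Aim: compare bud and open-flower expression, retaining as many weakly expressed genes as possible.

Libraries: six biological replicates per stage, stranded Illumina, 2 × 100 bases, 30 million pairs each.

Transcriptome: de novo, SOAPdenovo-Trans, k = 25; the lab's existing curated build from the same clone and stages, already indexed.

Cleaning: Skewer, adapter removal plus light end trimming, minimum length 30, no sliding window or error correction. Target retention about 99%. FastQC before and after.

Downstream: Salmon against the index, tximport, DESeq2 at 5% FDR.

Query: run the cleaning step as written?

What could this cleaning step throw away? Skewer will remove adapter sequence, a few poor terminal bases and pairs that end up too short. Harsh trimming can cost weak genes their few reads and shift expression estimates. Is this harsh? No. There is no sliding window, and about 99% of the data should survive.

Which reads fall below 30 bases? Mostly adapter dimers and very short inserts, which carry little usable information. Could a surviving read still be too short for Salmon? Its default index uses 31-base seeds, a separate setting from the assembly's k of 25. A read of exactly 30 bases would fail to seed there. With lightly trimmed 100-base pairs, I expect that fraction to be tiny.

What about the errors left in? They would matter more if these reads were building an assembly graph. But the transcriptome already exists, and Salmon tolerates scattered mismatches. Error correction can also mistake rare true sequence for noise. Skipping it suits your aim.

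Could reads then be lost because their transcript is missing from the reference? Yes, de novo assemblies miss or fragment some weak transcripts. But this one is curated and comes from the same clone and stages. I see little reason for it to favour buds or open flowers, and different trimming would not restore a missing contig.

Do the weak genes survive the statistics? DESeq2 may filter out those with too few counts to test usefully. That is a limit of depth, and six replicates at 30 million pairs give you good power. Your FastQC comparison will already show leftover adapter or an odd library.

I find nothing here that warrants a change, and I am confident in that. Yes, run the cleaning step as written.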